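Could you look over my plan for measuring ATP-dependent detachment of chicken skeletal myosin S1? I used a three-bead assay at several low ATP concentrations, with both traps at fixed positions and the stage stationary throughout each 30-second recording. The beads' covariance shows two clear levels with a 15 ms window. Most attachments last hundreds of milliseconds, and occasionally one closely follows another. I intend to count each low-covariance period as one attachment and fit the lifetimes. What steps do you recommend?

Myosin binding stiffens the link between actin and the surface, reducing the correlated motion of the beads. Low covariance therefore marks attachment, and its recovery normally marks release.

That reading needs extra care under isometric feedback, where covariance can jump briefly while myosin stays bound. There, one merges across gaps shorter than twice the window if force on the steered bead does not return to baseline. Your traps and stage were stationary, so no feedback was acting, and that reason for merging is absent. Go ahead with your plan, counting closely spaced attachments separately.

1. Compute the sliding covariance for each recording. Stay with 15 ms unless a shorter window also distinguishes the two levels.

2. Describe each recording's covariance histogram with two Gaussians to obtain the bound and unbound means.

3. Accept an event when the signal goes from the unbound mean down to the bound mean and all the way back. Time its beginning and end using the threshold at which the distributions overlap least.

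4. Remove events shorter than your dead time of two windows, or 30 ms, because they cannot be detected reliably.

5. At each ATP concentration, estimate the rate with that cutoff included. For single-exponential lifetimes, k = 1/(mean retained duration − 0.030 s). Check that the survival curve is approximately straight on a logarithmic vertical axis.

6. Plot k against ATP concentration. Where ATP binding limits detachment, the slope gives the apparent second-order binding rate constant.

7. If you also want forces, average from 2 ms after each start to 2 ms before each end, and subtract the settled baseline following release.

Finally, display a sample of detected events over the raw bead traces, as you would for any detector, to confirm that the boundaries are sensible and drift has not spoiled the thresholds.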